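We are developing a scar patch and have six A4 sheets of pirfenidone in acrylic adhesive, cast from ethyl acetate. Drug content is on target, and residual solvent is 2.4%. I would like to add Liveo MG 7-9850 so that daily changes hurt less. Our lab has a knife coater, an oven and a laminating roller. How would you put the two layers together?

Dry those sheets further, to under 1% solvent, and then cure the silicone right on them. Rolling on a precured layer gives a weak bond that can leave gel on the scar.

Blend the components 1:1, remove bubbles, and coat the cooled acrylic within 30 minutes. Start at 15–20 mg/cm² and 80 °C for 20 minutes. Both retained solvent and thin coats risk incomplete cure, with 10 mg/cm² being marginal. Try one sheet first, and proceed only if its samples peel from a test surface without smearing or transferring.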